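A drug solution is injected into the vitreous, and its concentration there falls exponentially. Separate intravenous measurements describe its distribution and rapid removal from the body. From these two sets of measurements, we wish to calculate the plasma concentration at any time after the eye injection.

Vitreous sampling observes the remaining amount A, so it establishes only dA/dt = −k1·A. Equating that loss with entry into blood assumes that nothing waits between them. Allow an intermediate amount B, and mass balance gives:

dB/dt = k1·A − k2·B

For total dose D, the input to blood is therefore:

k2·B = D·k1·k2·[exp(−k1·t) − exp(−k2·t)]/(k2 − k1)

Feed this into the intravenous model. With rapid elimination at rate k5, plasma follows shortly behind the input, so:

Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5

At equal rates, the first term is 1/k1. A 7-hour vitreal half-life then puts the peak at 10 hours or later, where direct transfer suggests about 2. Very large k2 recovers direct transfer.

Neither dataset contains k2, and experimental support for the delay is limited and mixed, so test your own drug. Simulate direct input and k2 from k1/3 to 3·k1. Sample densely from the first hour through three vitreal half-lives, continuing to six. Fit k2 to those plasma values with the other rates fixed, and compare curve shapes, since both models integrate to dose/clearance.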